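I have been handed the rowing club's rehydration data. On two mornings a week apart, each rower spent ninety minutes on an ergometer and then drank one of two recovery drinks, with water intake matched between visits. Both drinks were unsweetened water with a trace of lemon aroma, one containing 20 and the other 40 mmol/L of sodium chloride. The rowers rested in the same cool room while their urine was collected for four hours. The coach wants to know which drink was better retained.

Can I treat everything that missed the urine bottle as retained? That fails with concentrated milk drinks after hard exercise, when unabsorbed carbohydrate can hold water in the bowel, even in people who usually tolerate lactose. Extra stool water can then cancel a urine saving.

These drinks, though, are just dilute salt water. They contain no carbohydrate to malabsorb, so I have no reason to expect either to raise stool losses. Water intake was matched too. I will calculate (intake − urine)/intake as usual and compare each rower's two visits.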